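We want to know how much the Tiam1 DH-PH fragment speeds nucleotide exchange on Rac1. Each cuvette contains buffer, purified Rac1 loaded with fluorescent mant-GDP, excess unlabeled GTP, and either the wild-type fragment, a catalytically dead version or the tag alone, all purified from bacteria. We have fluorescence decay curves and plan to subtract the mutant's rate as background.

Start from what makes the fluorescence fall. Rac1 releases mant-GDP, and excess GTP prevents rebinding. Parallel routes of release add together:

k(observed) = k(intrinsic) + k(fragment) + k(other GEFs).

Subtracting the mutant gives the fragment's whole effect only if the mutant leaves the background unchanged. In cells, that can fail. Myosin II inhibits Dbl-family exchange factors (GEFs) by binding their DH domains, so a dead DH domain can apparently displace them and enlarge the last term. Evidence for this is mixed, and in cell work you would check the mutant against the tag alone.

These cuvettes, however, hold only purified Rac1 and the added protein. With no myosin and no other GEF to release, the last term is zero. A fully dead mutant therefore reports the intrinsic rate, and the planned subtraction is right.

Fit each curve to F(t) = F(final) + A × exp(−kt), and confirm as usual that mutant and tag agree. Then calculate k(fragment) = k(wild type) − k(dead). With Rac1 well below saturation, divide by the fragment concentration to estimate catalytic efficiency.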